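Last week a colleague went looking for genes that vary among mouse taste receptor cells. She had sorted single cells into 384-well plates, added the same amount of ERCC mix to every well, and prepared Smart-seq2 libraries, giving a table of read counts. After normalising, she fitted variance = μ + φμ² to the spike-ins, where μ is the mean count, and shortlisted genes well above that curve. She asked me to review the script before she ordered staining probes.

Her approach suits these data. I would have questioned it in a droplet experiment with unique molecular identifiers (UMIs). There, technical noise in endogenous genes is nearly Poisson once each droplet's total is accounted for, while ERCCs can be much noisier. A spike-in curve can then hide variable genes, so one drops the spike-ins and calculates a Poisson baseline. Labs report mixed results on this, so droplet users should check it against a homogeneous RNA control.

Her libraries, however, are Smart-seq2, which has no UMIs. One captured molecule can yield many reads, and uneven amplification adds real technical variance beyond Poisson sampling. A Poisson baseline would pass much of that noise off as biology. She needs an empirical estimate, and spike-ins processed in the same wells are a standard source.

I told her to keep the fit and make the usual checks: that the spike-ins span her candidates' expression range, that the curve follows their points, and that no single plate drives the shortlist. Then she can order the probes.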